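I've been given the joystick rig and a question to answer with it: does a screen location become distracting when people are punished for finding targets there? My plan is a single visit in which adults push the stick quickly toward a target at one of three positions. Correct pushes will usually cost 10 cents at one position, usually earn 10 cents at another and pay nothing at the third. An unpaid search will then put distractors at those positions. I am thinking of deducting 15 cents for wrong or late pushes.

Writing out the payoffs rules out my deduction. If a correct push loses 10 cents 80% of the time and wins 10 otherwise, it averages −6 cents. Against −15 for missing, that is a 9-cent reward for attending. Against a free miss, it is the penalty I want.

Will people still push? In one-session speeded color search with 10-cent stakes and negative feedback for free misses, they get about two-thirds of losing targets right, with some late falloff. Whether that carries over to locations and joysticks is an open question. If my volunteers simply ignore one position, they will rarely meet its losses, so the pilot has to precede recruitment.

1. I'll start from the color recipe, with a $10 balance, about 600 trials, an 800 ms deadline and undisclosed rules, counterbalancing the positions.
2. The loss position gets the odds above, the gain position gets the reverse, and neutral pays nothing.
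3. Misses cost nothing. Wrong pushes trigger a beep, and late ones trigger "Too Slow".
4. Each target goes to the position with the fewest correct pushes, with ties drawn randomly. This equalizes correct counts, though accuracy and presentations can differ.
5. I'll pilot the full length, since a short run could hide a late collapse, and plot accuracy and timeouts by position, block and person.
6. I'll ask everyone which position lost money and whether they let it go deliberately.
7. The later test will use the trained neutral position as its baseline, so both sides of the comparison have held targets.

If responding collapses, I'll try smaller stakes or shorter training first. Deducting money regardless of response would stop punishing attention. If neither the plots nor the interviews show learning, I'll strengthen training. If either shows it and people keep pushing, I'll launch with free misses and matched counts.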